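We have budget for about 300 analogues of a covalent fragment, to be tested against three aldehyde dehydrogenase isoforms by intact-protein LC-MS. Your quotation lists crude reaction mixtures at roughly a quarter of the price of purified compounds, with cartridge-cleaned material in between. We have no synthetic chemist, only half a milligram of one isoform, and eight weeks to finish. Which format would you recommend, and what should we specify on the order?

I would order cartridge-cleaned material, trimming the library if necessary to reserve a quarter of the budget for purified hits. Leftover reagents in crude mixtures can modify the reactive catalytic cysteine, and you have little protein or time for repeats.

Specify the following on the order:

1. Request LC-MS identity and estimated purity for every well, since cleanup leaves some impurities and concentrations remain nominal.

2. Ask for nominal 10 mM DMSO stocks, with a plate map listing expected adduct masses.

3. Include amine-free or equivalent reaction blanks, plus your parent fragment both purified and made by the library route, to reveal interference.

4. Agree delivery by week three and resynthesis of 10 to 15 hits, at 1 to 2 mg and at least 95% purity, by week seven.

Assuming 55 kDa subunits, 20 µL at 0.5 µM uses about 165 µg for 300 wells, leaving enough for dead volume and confirmation. Check that signal first, and choose conditions giving about 30% labelling by the parent so that improvements show. If sensitivity is inadequate, screen the plentiful isoforms first, unless the scarce one is your target.

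Choose fewer, purified compounds if resynthesis cannot meet the deadline or you need reliable potency rankings immediately. Crude is worthwhile if a quick pilot of a few wells on each isoform matches purified material. If the supplier quenches with hydroxylamine, include quenched and unquenched blanks, since it can cost one protein its MS signal even when a close relative tolerates it.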